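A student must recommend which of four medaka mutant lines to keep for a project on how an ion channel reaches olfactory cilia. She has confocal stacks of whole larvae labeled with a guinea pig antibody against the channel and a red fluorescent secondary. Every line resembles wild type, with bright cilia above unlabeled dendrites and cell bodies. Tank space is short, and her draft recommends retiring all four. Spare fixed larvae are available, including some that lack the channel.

**1. What must she do before retiring any line?**

She must try to make the channel visible in wild-type dendrites and cell bodies by amplifying the stain. A conjugated secondary may miss sparse protein in transit in every genotype, while faulty transport still supplies enough to label cilia. Her present images could therefore lead her to discard the very line she needs.

**2. How should she carry this out?**

After primary incubation, she washes in PBS containing 0.01% Tween-20 five times, for 30 minutes each. She postfixes for 20 minutes with 4% paraformaldehyde, rinses and reblocks. The larvae spend the night at 4°C in 1:250 biotinylated anti-guinea pig antibody and are washed as before.

She premixes the Vectastain Elite ABC avidin and biotinylated peroxidase for 20 minutes, each at 1:100 in azide-free block, and applies the complex for 25 minutes. At least four 5-minute washes follow. Development takes 20 minutes in fluorescent tyramide diluted 1:50 in prewarmed amplification buffer. Cold 0.1 M Tris (pH 7.5) with 0.15 M NaCl and 0.1% Tween-20 serves to stop the reaction and for repeated washes. She mounts in antifade and images entire cells in sections about 0.8 µm thick.

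She first adjusts antibody dilution and development on wild type, seeking clear signal without a plateau, and then processes all lines alike.

**3. What would justify keeping a line?**

A reproducible change in the internal pool would justify it, even with normal cilia in a parallel conjugated stain. The internal signal must drop in channel-deficient larvae, and a no-primary sample must exclude secondary binding and endogenous biotin or peroxidase. She should record relative changes only, since deposition is nonlinear. Evidence across targets is thin, so she needs both stains to judge the benefit. If wild-type cell bodies remain blank, a loss there remains untested.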